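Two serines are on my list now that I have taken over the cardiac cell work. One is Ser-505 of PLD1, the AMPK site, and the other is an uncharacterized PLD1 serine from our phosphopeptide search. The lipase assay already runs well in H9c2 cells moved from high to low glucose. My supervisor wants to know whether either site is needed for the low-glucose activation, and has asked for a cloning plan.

Two alanine mutants would be the quick plan, but if either substitution killed the enzyme, I would mistake the damage for regulation. Each site needs a replacement that leaves resting activity intact.

For Ser-505, I have a lead. Alanine reportedly leaves the lipase inactive, whereas glutamine prevents phosphorylation without that loss. I will use S505Q and verify it, because the evidence is sparse.

I cannot extend that preference to the second serine, nor trust alanine for being closer in size. I will clone both replacements there.

All three mutants go into high-glucose cells beside wild type and empty vector, at comparable expression. I will subtract vector activity from each mutant's activity and divide by wild type minus vector. Those indistinguishable from one, with reasonably tight replicates, go forward, and I will record my choices before lowering glucose. Should both replacements fail, that site stays unresolved, since it might need serine itself or phosphorylation at rest.

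Then I will compare absolute and fold responses, checking AMPK activation and loss of phosphorylation before crediting either site.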